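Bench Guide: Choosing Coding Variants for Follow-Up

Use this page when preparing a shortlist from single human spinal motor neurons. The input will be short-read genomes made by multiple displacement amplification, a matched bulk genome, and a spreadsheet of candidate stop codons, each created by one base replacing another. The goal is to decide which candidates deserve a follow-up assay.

Small deletions in amplified neurons need special handling, as a zero-conflict phasing rule forfeits some 30% of the phaseable germline ones. Every entry on this spreadsheet is a base substitution, so that concern does not apply.

1. Look up each site in the bulk genome and set inherited variants aside, so that the shortlist contains acquired changes.
2. Locate a germline heterozygous SNP on the same read pairs, because it identifies the chromosome copy. Mark sites lacking one as unresolved.
3. Confirm that the altered base accompanies only one SNP allele, since a real mutation arises on one copy.
4. Reject the candidate if any good-quality read with that allele shows the original base. Such mixtures are characteristic of amplification errors and single-strand damage.
5. Apply the cell's usual minimum support, because a thinly covered artefact can show no conflict by luck.
6. Inspect the surviving alignments, as misplaced reads from related genes can imitate mutations.

Keep the ordinary zero-conflict rule, and send the candidates that pass it for follow-up.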